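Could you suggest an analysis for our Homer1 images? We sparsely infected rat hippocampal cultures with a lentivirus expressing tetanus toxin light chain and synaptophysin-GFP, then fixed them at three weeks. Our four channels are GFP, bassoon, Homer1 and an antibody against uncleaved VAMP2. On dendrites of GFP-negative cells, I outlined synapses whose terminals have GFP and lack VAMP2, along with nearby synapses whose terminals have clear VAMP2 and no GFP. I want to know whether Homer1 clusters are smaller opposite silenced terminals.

Compare the silenced synapses with their neighbors on the same dendrite, using the outlines you have.

Neighbors make poor controls when the only evidence that they release transmitter is a lack of GFP. The toxin is an enzyme and can cleave VAMP2 at expression levels too low to give a visible reporter, so silent terminals end up among the controls. That situation calls for sister cultures given a reporter-only virus. Each of your control terminals, however, was selected for uncleaved VAMP2, so terminals that lost it without turning green are already excluded.

1. Confirm that every outline contains a single bassoon punctum apposed to the dendrite. Keep Homer1 hidden while doing so, because large clusters could sway your choices. Drop overlapping terminals from both groups by the same rule.
2. Code the outlines so that whoever measures them cannot tell their group.
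3. Subtract background and segment Homer1 with identical settings for both groups. Use cluster area as the primary outcome, since your question concerns size.
4. For each dendrite, subtract the mean area at control synapses from the mean area at silenced synapses. This removes much of the variation between cells and between staining runs.
5. Average these differences within each coverslip and then within each culture preparation. Synapses sharing a dish are not independent replicates.
6. Report the mean across preparations with its 95% confidence interval, mean ± t × SD/√n. Here n is the number of preparations, SD is the standard deviation of their differences, and t has n − 1 degrees of freedom.

If the interval is narrow and includes zero, you can take it as evidence against a large change in area. You do not need additional cultures for this question. Your pairing also has the advantage that both kinds of synapse share a postsynaptic cell and a network.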